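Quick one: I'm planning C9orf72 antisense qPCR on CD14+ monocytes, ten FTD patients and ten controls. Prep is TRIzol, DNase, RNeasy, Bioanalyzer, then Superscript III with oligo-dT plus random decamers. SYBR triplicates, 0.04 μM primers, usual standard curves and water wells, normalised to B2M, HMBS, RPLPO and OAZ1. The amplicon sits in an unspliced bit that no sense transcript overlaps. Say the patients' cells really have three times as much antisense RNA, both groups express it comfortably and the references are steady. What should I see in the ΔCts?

SYBR reports double-stranded product regardless of where its template came from. Oligo-dT and random decamers copy RNA from either strand, but because no sense transcript crosses this amplicon, sense RNA cannot dilute the antisense difference.

Genomic DNA could give an identical product, with the same melt curve and clean water wells, even if no antisense RNA were present. However, it would have to contribute as much template as the controls' antisense cDNA to compress threefold to twofold. After TRIzol, DNase and RNeasy, with a comfortably expressed target, that is unlikely. A no-RT well coming up five cycles later than its control sample would indicate roughly 3% background, leaving the ratio at about 2.9.

The 40 nM primers are on the low side and could reduce efficiency or plateau height. Both groups share that condition, and the standard curves will reveal the efficiency. Even at 90%, the expected separation only moves to about 1.7 cycles.

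With ΔCt defined as antisense Ct minus the mean Ct of the four references, patients should therefore average about 1.6 cycles lower than controls, since log2(3) is 1.58. For example, a control ΔCt of 8.0 would correspond to about 6.4 in patients. Reference Cts should match at equal input, and although individual donors may overlap, the group ΔΔCt should be near −1.6, recovering the threefold increase.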